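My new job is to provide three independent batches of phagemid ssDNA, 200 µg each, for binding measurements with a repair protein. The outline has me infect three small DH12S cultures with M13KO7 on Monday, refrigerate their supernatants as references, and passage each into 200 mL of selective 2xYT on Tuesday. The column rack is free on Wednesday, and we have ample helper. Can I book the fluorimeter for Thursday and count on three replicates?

The booking depends on all three flasks producing, and each is filled with the progeny of cells treated a day earlier. Passaging preserves whatever is stably inherited, but an activity that tails off over divisions can vanish while the culture thrives. Replication wouldn't protect me, because every replicate would have the same history.

Here the activity is particle secretion after Monday's infection. Whether it really fades with division is unproven, but diluting an infected overnight culture can leave no detectable ssDNA. Monday's reference supernatants might look fine, and I could still reach Thursday with three empty tubes.

In DH12S with M13KO7, I should budget yield by the cells initially infected, without counting on later growth. So Monday's cultures will be uninfected starters from three separate colonies. On Tuesday I'll grow each to OD600 0.6 in its final 200 mL, resisting the temptation to infect at 0.1 and give up several-fold. Each gets about 3 × 10¹¹ pfu, since our surplus helper won't raise the yield. Kanamycin goes in at 75 µg/mL two hours later, with no dilution.

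This doesn't hold in every lab, so I'll dilute a small sample of one infected flask as a comparison. On Wednesday morning I'll run digested particles from 1 mL of every culture on a gel, and confirm Thursday's booking once all three main flasks show strong phagemid bands.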